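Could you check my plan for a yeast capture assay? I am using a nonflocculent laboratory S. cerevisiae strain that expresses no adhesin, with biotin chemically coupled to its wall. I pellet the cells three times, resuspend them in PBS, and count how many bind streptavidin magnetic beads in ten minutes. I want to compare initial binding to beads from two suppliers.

Your plan is fine. Centrifuging and resuspending can inflate binding when cells carry force-activated adhesins, such as Als proteins, and that matters if you want their state in culture. Your cells attach through coupled biotin and have no such adhesin to activate.

Keep all three washes, since they remove free biotin that would occupy the streptavidin. Split one well-mixed suspension between the two products, match bead surface area and mixing time, and run triplicates. Include unlabeled yeast to measure background, subtract that, and compare the counts.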